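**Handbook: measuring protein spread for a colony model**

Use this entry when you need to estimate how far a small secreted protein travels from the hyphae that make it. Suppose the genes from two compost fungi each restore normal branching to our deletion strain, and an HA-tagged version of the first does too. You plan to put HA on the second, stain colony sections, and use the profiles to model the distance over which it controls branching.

1. Build tagged and untagged versions of the second gene with the same signal peptide, regulatory sequences and deletion host, so that any difference points to the tag.
2. Before staining, score branching in about three independent tagged lines beside the untagged complement, empty-vector mutant and wild type. This step matters most. An identically placed tag can spare one ortholog and inactivate another. That is established for one pair of small secreted fungal proteins, so allow for complete failure in ours.
3. Do not substitute a convincing stain for rescue. Inactive fusions can reach the native compartment, and the model would then describe a protein that controls nothing.
4. If rescue fails, compare tagged and untagged protein in culture supernatants. Scarce protein calls for work on expression. For well-secreted protein, first try another tag or position.
5. Stain a rescuing fusion beside an untagged control, and compare it with native protein on fractionation blots with compartment markers. Agreement supports the compartment, though not the gradient's fine shape.
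6. Collect profiles for the model only from lines that restore branching and match the native compartment.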